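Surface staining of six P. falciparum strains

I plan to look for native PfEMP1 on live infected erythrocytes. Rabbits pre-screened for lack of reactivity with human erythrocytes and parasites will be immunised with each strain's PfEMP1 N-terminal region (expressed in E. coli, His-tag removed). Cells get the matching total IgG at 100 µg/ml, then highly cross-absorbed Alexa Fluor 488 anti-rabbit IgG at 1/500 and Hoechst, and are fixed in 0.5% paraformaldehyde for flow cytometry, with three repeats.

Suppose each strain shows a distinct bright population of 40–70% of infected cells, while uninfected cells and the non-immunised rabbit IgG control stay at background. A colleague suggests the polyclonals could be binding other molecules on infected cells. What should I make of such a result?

For your colleague to be right, the IgG would have to recognise something else that is exposed on intact infected cells, absent from uninfected cells, and targeted only after immunisation.

The design leaves few candidates. Pre-screening and the non-immunised IgG control argue against pre-existing antibodies and nonspecific IgG uptake. Negative uninfected cells exclude ordinary erythrocyte antigens. The tag was removed, and antibodies to trace E. coli contaminants are unlikely to stain infected erythrocytes brightly. Staining before fixation also keeps the antibodies away from internal parasite proteins. Chance cross-reaction with another surface family, such as RIFINs, is conceivable for one antiserum, but it is a strained explanation for six raised against different PfEMP1 sequences.

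The pattern also fits PfEMP1 well. Each parasite generally expresses one var gene at a time, and cultures switch, so a bright subpopulation alongside negative infected cells is expected. Any young ring stages will also be negative, because they have not yet displayed the protein. General stickiness of infected cells would have appeared with control IgG too.

You should take this as good evidence that each antibody recognises native PfEMP1 on the surface of its matching strain, with 40–70% of infected cells displaying the recognised variant at the time of staining. Your colleague's alternative is too unlikely here to change that reading.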